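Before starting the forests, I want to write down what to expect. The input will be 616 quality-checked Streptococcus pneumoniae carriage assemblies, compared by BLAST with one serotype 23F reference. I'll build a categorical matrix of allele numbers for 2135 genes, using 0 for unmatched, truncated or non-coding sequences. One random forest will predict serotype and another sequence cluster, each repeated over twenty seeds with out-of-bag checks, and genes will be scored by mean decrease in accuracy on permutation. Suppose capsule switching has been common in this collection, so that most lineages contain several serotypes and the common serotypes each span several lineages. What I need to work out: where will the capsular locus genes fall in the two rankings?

Let's start with what each forest can use. Serotype is determined by the capsular locus, and switching moves that locus between genetic backgrounds. With frequent switching, capsular alleles follow serotype across lineages, while most other genes follow sequence cluster. So the capsular columns offer something distinctive to the serotype forest, whereas the cluster forest has hundreds of better predictors.

Now we should consider the single 23F reference. Capsular genes that are missing or highly divergent in other serotypes will all become 0, so could those zeros manufacture the contrast? They would have to be technical failures that track serotype independently of real sequence differences. In quality-checked assemblies, most will instead reflect true absence or divergence, which is valid serotype information, and both forests see the same matrix. The real cost is resolution. Genes such as the 23F wzy and wzx will mainly separate 23F and its close relatives from everything else. But the widely shared wzg, wzh, wzd and wze genes, along with the rml genes where present, should retain informative alleles across many serotypes.

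We also have linked predictors that can substitute for one another, reducing the accuracy lost when any one is permuted. Could that bury the locus? We have only around twenty capsular genes among 2135, and each split considers a random subset, so individual genes will often be used without a close substitute available. Dilution should reorder them without erasing their advantage.

We should therefore expect capsular genes to be strongly enriched at the top of the serotype ranking and to fall much lower, generally in the middle or bottom, for sequence cluster. The shared, variable genes should lead for serotype, with mostly-zero genes placing less consistently. Flanking genes such as dexB, aliA, pbp2x and pbp1a may also rise for serotype because they can travel with the locus.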